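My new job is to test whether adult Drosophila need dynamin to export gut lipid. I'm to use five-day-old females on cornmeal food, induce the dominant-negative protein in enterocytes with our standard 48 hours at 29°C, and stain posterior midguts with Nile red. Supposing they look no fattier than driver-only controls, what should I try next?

Between trigger and readout lies a long stretch that I never observe. A system can swing far from its starting point and return within such a gap. In simulated digestion of some oily drug formulations, drug in the watery phase plunges within minutes and then partly recovers, so the final sample conceals most of the fall.

My unseen excursion would be upwards, in stored lipid. I could dismiss dynamin, or induce for even longer, when export had actually failed on the first morning.

In second-instar larvae, dynamin blockade loads the gut within 3–6 hours, yet droplets are strongly reduced by 24, possibly because uptake also suffers. For adults that's only a suspicion, and a time course is the test. So I'll go shorter: samples at 0, 3, 6, 9, 12 and 24 hours on prewarmed food, each with identically shifted controls. Transient retention should appear as a rise and fall. I'll take the earliest time with strong loading, using 6 hours as my provisional choice.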